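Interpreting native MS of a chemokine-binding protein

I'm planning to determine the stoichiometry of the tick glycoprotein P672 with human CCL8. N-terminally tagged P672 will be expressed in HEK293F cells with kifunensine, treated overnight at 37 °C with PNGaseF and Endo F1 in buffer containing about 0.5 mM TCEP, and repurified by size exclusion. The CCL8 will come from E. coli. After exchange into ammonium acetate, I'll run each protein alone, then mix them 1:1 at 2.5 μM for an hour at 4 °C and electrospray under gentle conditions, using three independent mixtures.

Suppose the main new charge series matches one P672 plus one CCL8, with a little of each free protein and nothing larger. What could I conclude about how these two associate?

Let's follow one P672 molecule. Overnight it sits warm, losing its glycans while TCEP probes its disulfides. Exposed bonds could open, although buried ones are better protected. Size exclusion then removes the reductant and aggregates. Could it emerge too damaged to bind? It next spends an hour meeting CCL8 at 2.5 μM, and we find it mostly in complex. Taking intensities as a rough guide, 80% bound implies a Kd near 0.1 μM. Some affinity may have been lost, but a loss large enough to prevent binding would have left mostly free protein.

Then it enters a shrinking droplet, where it could stick to a chance neighbour or lose a partner. At this concentration, chance pairing should be minor. CCL8 can dimerize, but stripping a larger complex so completely under gentle conditions is unlikely, and we would expect some survivors and more free CCL8.

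We can conclude that P672 and CCL8 form a 1:1 heterodimer under these conditions, with one CCL8 monomer bound. If CCL8 alone shows dimers, that also suggests P672 binding competes with dimerization. The spectrum establishes stoichiometry for the deglycosylated protein, while the native glycoprotein's exact affinity would need its own measurement.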